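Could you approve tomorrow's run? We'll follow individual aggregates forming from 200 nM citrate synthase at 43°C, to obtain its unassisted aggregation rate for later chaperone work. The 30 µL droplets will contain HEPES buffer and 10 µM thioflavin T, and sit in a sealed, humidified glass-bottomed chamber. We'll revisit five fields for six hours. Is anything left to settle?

Most people would worry about warm droplets drying out, but your sealed, humidified chamber covers that. I'm more interested in a baseline being called unassisted when a binding probe is present throughout. Reporters can alter events without any outward sign of trouble. Some fluorescent markers in nematodes nearly erase a mutant's premature skin ridges, possibly by tying up a regulatory factor, while normal marked worms give no hint of it.

Your dye might similarly conceal the enzyme's tendency to clump, leaving you testing chaperones against an already inhibited reaction. That is only a suspicion for citrate synthase. With dilute full-length p53, however, 10 µM thioflavin T suppresses aggregation, while 1 µM reveals single aggregates with no significant effect.

Use tomorrow to grow parallel droplets in 0, 0.5, 1, 5 and 10 µM dye. Bring them all to 10 µM at the end, so that unequal staining can't disguise inhibition, and compare particle numbers, areas and intensities. Record your baseline at the lowest concentration that allows live detection and reproduces the dye-free result.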